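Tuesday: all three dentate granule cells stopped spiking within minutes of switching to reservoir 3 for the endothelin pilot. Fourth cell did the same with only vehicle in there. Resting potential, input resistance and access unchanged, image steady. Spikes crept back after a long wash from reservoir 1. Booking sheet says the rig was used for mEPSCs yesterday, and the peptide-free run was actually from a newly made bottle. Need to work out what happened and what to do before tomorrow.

Most likely TTX left in reservoir 3 or its line from yesterday's mEPSCs. Losing spikes with unchanged passive properties, then slowly recovering, fits sodium channel block. Fresh vehicle did it too, which rules out endothelin as the necessary cause. A mistake in the new bottle is a distant second, since the first three cells had already failed.

Today I'll ask Monday's user whether they ran TTX and through which line. I'll replace reservoir 3, its tubing and stopcock, then flush the shared manifold, heater and chamber thoroughly with distilled water followed by ACSF, treating the rinse and old parts as TTX waste.

If I have a spare slice, I'll test before replacing anything by running the same bottle of working ACSF through reservoirs 1 and 3. Block only from 3 puts the problem in that line. If neither blocks, I'll try the vehicle bottle through a clean line and remake it if spikes fail.

Tomorrow, before any peptide, I'll run vehicle through the new line for 15 minutes while watching spike upstroke, which slows before spikes disappear. If it drops, I'll bypass the manifold with fresh tubing. Once spikes hold, I'll start endothelin-1 at 200 pM or less, since nanomolar doses can constrict slice vessels and destabilize recordings. That limit may differ in dentate, so I'll watch a nearby vessel and go lower if it narrows.

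All four cells are out of the endothelin dataset. I'll also label a dedicated TTX line and add a drugs column to the booking sheet.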